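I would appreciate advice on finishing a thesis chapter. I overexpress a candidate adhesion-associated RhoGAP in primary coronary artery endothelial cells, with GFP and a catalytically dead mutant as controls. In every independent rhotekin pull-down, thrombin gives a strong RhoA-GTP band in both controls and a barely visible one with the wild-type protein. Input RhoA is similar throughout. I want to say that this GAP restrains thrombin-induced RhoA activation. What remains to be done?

Your reading is sound, and what remains is quantification. The worry with such proteins arises when the pull-down looks unchanged. DLC1, for example, can silence Rho at the basal membrane of endothelial cells while bulk activation persists, and it takes imaging of that membrane to reveal it. Your wild-type band nearly disappears, so this GAP changes the cellular total and your assay already captures its effect.

First, measure the bands on exposures within the detector's linear range and subtract local background. Next, express active RhoA relative to input RhoA for every sample, even though the inputs look alike. Confirm that the wild-type and dead proteins are expressed comparably, so that their difference can be attributed to catalysis.

Then plot each independent experiment as its own point and compare wild type with each control, treating samples from the same day as matched.

Write that overexpression reduces thrombin-induced RhoA-GTP and that the reduction requires GAP activity. Leave open where in the cell it acts, since your claim does not depend on location.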